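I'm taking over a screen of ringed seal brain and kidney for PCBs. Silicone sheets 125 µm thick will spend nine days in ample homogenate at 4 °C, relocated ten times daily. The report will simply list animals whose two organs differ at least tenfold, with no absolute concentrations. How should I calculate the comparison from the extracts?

Slow equilibration in lean tissue is the obvious concern, but these thin sheets and this schedule cover it.

I would be attributing each extract wholly to silicone, and a total with a second source runs high. Here absorbed lipid adds PCBs, to an extent that depends on the organ and doesn't follow its fat content. Sheets gain roughly 0.3% in brain and 0.6% in kidney, so close comparisons need every sheet corrected by its own gain.

To mislead me, though, that bias must be comparable to the contrast I'm seeking. With a lipid/silicone partition coefficient near 23, it shifts the kidney-to-brain ratio by about 7%. Even several times that shift couldn't turn similar organs into a tenfold difference. I'll use the ordinary calculation: divide each blank-corrected amount by its initial sheet mass, take the ratio within each seal, and list those that reach tenfold.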